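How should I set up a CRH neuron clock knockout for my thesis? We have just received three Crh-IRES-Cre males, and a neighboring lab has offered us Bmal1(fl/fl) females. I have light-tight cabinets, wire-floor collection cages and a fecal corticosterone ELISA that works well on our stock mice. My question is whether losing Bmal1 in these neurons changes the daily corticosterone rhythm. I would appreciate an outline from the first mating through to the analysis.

Breed all the way to Crh(Cre/Cre); Bmal1(fl/fl). Most people stop at heterozygous Cre, but with this pair that leaves BMAL1 in paraventricular CRH neurons and corticosterone cycling normally. You could spend your thesis on a false negative.

**Matings.** From your first litters, keep Crh(Cre/+); Bmal1(fl/+) pups. Cross them back to the floxed line and keep the quarter that are Crh(Cre/+); Bmal1(fl/fl). Mating those together gives one quarter knockouts, one half single-copy controls and one quarter Cre-negative controls. Your PCR must detect wild-type Crh as well as the knock-in, because a Cre band cannot tell you the dose.

**Cre-only controls.** Intercross some double heterozygotes to obtain Crh(Cre/Cre); Bmal1(+/+) mice. These answer the usual worry about a homozygous knock-in. Check their hormone rhythms, locomotion and CRH neuron counts, and do not proceed with homozygotes if they are abnormal.

**Histology.** The support for this is thin, comes from males, and is not consistent across labs, so check it before scaling up. Give intraventricular colchicine to floxed mice with one or two copies, perfuse 24 hours later, and co-stain CRH and BMAL1. You want BMAL1 gone from knockout CRH neurons, preserved nearby and in the suprachiasmatic nucleus, and no loss of CRH cells.

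**Collection.** Habituate the mice to the cages for a week, allow one day of darkness, then collect every four hours for three more dark days. A light cycle could mask the defect.

**Analysis.** Per mouse and day, relative amplitude is mean corticosterone at circadian times 10–18 divided by the mean at 22–6, where 12 is subjective dusk. Expect it to fall by about half. Run a Rayleigh test on peak times, because averaging makes scattered peaks look flat. Combine control genotypes only once their staining and rhythms agree.

CRH cells elsewhere are also affected, so a claim about the paraventricular nucleus alone needs a local manipulation.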